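Dear student,

Colonies grown from disinfectant-treated tap water are often all counted as mycobacteria, which tolerate the treatment. But some competitors survive too, and in stagnant water they can dominate the plate, making the wrong building look worst.

Likewise, virologists score non-infectious particles by how much structural protein spins down from culture fluid. A mutant making no recognisable particles can still score well, probably because protein on membrane fragments sediments too. Both totals are named after just one contributor. Now to your project.

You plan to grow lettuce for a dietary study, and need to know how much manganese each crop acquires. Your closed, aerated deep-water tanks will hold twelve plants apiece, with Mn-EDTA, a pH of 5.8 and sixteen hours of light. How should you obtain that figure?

The handiest number, loss from solution, is another total, and any route out adds to it. Plant uptake would be your true mycobacteria or true particles, so you could credit the lettuce with twice what it contains.

Anywhere from none to over half of the vanished manganese is absent from the plants, for unconfirmed reasons, and chelation at your pH is no guarantee. Don't assume the roots have it. Dry, weigh and analyse young leaves, mature leaves and roots separately, then sum dry mass times concentration. For any crop you cannot analyse, report depletion as an upper bound, with no fixed discount.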